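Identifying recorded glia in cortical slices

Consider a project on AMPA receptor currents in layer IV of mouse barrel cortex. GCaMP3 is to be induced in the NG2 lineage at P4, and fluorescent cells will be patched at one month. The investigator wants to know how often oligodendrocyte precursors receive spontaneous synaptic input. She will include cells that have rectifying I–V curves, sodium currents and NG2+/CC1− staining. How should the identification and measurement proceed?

The cells of interest here are precursors, and every inclusion criterion is a feature of that stage. A staging problem does arise further along the lineage. In at least one NG2-GCaMP3 line, fluorescent cortical cells with linear curves and CC1+/NG2− staining lack myelin basic protein (MBP), so describing them as myelinating is an error. This project excludes those cells and makes no claim about myelin. The conventional identification is therefore correct, and it proceeds as follows.

1. Choose a fluorescent cell in layer IV, avoiding cells that wrap blood vessels, because pericytes also express NG2. Establish a whole-cell recording with biocytin in a potassium-based internal solution.
2. Apply a series of voltage steps from a negative holding potential. Plot steady-state current against voltage and confirm that the curve rectifies.
3. Inspect the start of the depolarizing steps, after leak subtraction, for a fast, transient inward sodium current.
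4. Hold the cell near −70 mV with GABA-A receptors blocked, and record spontaneous inward currents for a fixed period. Monitor series resistance throughout, since deteriorating access makes small events harder to detect.
5. Apply an AMPA receptor antagonist to confirm that the events disappear.
6. Withdraw the pipette gently and fix the slice. Reveal the fill with fluorescent streptavidin, and stain for NG2 and CC1.
7. Retain the cells that are NG2+/CC1− and meet both electrical criteria. Divide each cell's event count by its recording time, and summarize the frequencies with cells grouped by animal.

The electrical and antibody criteria support each other, since they identify the same stage by independent means. Adding about a week of MBP staining to search for sheaths would change no inclusion decision. The investigator should run the experiment as designed and report the accepted cells as oligodendrocyte precursors.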